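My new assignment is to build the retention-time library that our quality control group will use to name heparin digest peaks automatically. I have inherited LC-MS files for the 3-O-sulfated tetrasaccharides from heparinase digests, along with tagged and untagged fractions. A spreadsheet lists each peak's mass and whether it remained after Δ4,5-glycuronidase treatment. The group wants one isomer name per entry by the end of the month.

Every name commits me on the terminal 2-position, and any mistake will be copied into future batch reports. Can the spreadsheet settle it? The cleaved entries have support for a free 2-OH. The remaining entries could be either type, because glycuronidase often leaves this class of tetrasaccharide intact even with that position unsulfated.

Before naming anything, I will dilute 100 µL of tagged material three- to fivefold in 5 mM sodium phosphate, pH 7.0, and incubate it with 20 milliunits of Δ4,5 2-O-sulfatase for 24 hours at room temperature. My evidence for sulfation will be depletion against an untreated aliquot, together with growth of a species 79.96 Da lighter elsewhere in the chromatogram. That species may already be another library entry.

The untagged fractions give me an independent check. Their maximum near 232 nm should sit about 2 nm lower if the sulfate is present, judged beside known examples of each kind. I will release names where both results agree, flag the rest as provisional, and seek standards or NMR for important new isomers.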